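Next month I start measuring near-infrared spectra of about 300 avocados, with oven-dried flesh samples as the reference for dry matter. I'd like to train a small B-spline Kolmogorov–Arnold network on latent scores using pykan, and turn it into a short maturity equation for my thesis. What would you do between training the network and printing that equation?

Build reruns into the analysis. With tahini spectra, pykan can turn identical same-seed runs into excellent or useless equations while the network's score holds steady. That isn't established for avocados, so let the repeats be your check.

Reserve validation and test fruit. Run the pipeline under ten seeds, and about six times under three of those, including your thesis seed. Feed the full calibration set through before each conversion, and afterwards refit the constants for 200 steps without the sparsity penalty. This helps modestly on tahini and hardly at all on mango.

Store each equation as it appears. On the validation fruit, measure its dry matter R² and its fidelity, 1 − Σ(e − n)²/Σ(n − mean(n))², taking e from the equation and n from the network. Reject fidelity below 0.5, count those failures, and tabulate variation within seeds apart from variation between them.

If the repeats agree, say so and select on validation accuracy and fidelity. If they differ, try converting from a single checkpoint with all random generators reset, report any remaining spread, and take the best saved equation on those two measures to the test fruit.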